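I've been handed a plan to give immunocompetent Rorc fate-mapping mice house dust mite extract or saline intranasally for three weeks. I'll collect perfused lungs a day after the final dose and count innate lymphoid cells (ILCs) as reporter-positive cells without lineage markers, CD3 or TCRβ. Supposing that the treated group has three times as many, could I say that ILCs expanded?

I'm using one staining definition across two tissue states. A definition that seems exclusive can take in other cells, and if treatment makes those commoner, the target appears to grow. Retinal cultures do this: after loss of blood supply, more glia migrate out, some bearing the neuronal marker βIII-tubulin, and their area can be read as axon regrowth.

My extra cells would be αβ T cells. They carry the reporter, and activation can strip CD3 and receptor from their surface together. The allergen could plausibly increase them, so a tripling might reflect T cells, ILCs or both. Agreement between mice wouldn't distinguish these.

Apparent T cells can occupy roughly 40–80% of this gate despite my two exclusions. They keep CD5, so I'll add it in a channel of its own, setting the cutoff with a fluorescence-minus-one control and the lung's T cells. I'll measure the positive fraction, f, in every animal, since the groups may differ, and multiply each count by (1 − f). I'll report more ILCs only if the difference persists among CD5-negative cells.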